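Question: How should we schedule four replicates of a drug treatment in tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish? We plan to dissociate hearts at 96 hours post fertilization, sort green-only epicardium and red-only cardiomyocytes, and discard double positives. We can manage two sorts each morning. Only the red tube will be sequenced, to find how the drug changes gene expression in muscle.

Best answer: Before scheduling, I looked at your all-or-nothing gate, since replication can't repair a biased sample. Such rules mislead when some of the things you want consistently fail them. Demanding 50% inhibition from an HIV antibody, for instance, hides real activity against strains where inhibition levels off lower.

In your fish, some ventricular epicardial cells are faintly red, so the green-only tube will be short of them and probably rich in outflow tract cells. Anyone profiling epicardium should locate those cells by imaging and keep them.

But you are sequencing muscle. Those cells carry EGFP, so they stay out of the red-only tube whether you save them or not. Keep your gates, and book four mornings, each with one treated and one control pool from a separate clutch, alternating which goes first.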